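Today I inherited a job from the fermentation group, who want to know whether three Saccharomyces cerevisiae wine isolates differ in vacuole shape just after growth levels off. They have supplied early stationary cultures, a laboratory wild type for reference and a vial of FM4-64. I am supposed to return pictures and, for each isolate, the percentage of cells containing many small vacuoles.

I cannot borrow the half-hour chase used for growing yeast. At this age the dye arrives much later, and I could score labelled endosomes as small vacuoles. I will budget about 3 hours for the reference strain. That is only a working figure, and I don't know that it holds for wine isolates. Genotype can matter, since pep4Δ and atg15Δ cells often haven't finished labelling by then. I will inspect each isolate hourly up to 5 hours and give it the shortest chase that reliably outlines the vacuoles I see by transmitted light.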